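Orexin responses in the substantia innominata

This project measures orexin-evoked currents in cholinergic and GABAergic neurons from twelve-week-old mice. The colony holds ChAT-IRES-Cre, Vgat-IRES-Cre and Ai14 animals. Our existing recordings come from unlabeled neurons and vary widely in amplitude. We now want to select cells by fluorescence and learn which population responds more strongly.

1. Choose the label separately for each driver. Use the Ai14 cross for ChAT, because nearly all its labeled cells are usually cholinergic, making it about as specific as adult virus. Use virus for Vgat. Breeding both to Ai14 is tempting, but a cross records Cre expression from any stage of life, and a Vgat cross can mark most local cholinergic neurons. Adult virus marks very few of them.

2. Obtain AAV10-hSyn-DIO-mCherry at a few times 10^12 genome copies per ml. This serotype works here, and patchy coverage is acceptable because you need only a few cells.

3. Confirm atlas coordinates with a pilot, then inject about 30 nl on one side at eight weeks of age. Include histology animals to test identity and Cre-negative littermates to reveal leak.

4. Wait four weeks so that expression can build.

5. Validate both labels in the substantia innominata, because labs have had mixed results. For the ChAT driver, whether crossed or injected, immunostain for ChAT and calculate double-labeled cells divided by reporter-positive cells. Aim for 95% or higher. For the Vgat driver, use in situ hybridization for Vgat.

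6. Examine the Cre-negative brains. They should be essentially blank. Otherwise, reduce the titer or replace the batch, since fluorescence is appearing without Cre.

7. Inspect every crossed mouse and reject any with obvious off-target expression, which can appear occasionally even in a good line.

8. Once these checks pass, cut 250 µm coronal slices in cold NMDG solution. Patch away from any injection track to avoid damaged tissue, and fill cells with biocytin so that you can identify them afterward.

9. If you add virally delivered chemogenetic receptors, label the controls with virus too, so that both groups sample the same population.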